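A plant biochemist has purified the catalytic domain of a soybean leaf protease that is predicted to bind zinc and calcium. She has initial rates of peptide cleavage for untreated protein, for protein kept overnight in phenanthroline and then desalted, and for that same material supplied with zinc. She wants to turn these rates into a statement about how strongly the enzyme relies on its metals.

Most people would divide the rate with zinc by the rate without it. Consider what produces that ratio.

After treatment, a fraction a remains active, a fraction r is empty but reloadable, and a fraction d is permanently inactive, with a + r + d = 1. If fully loaded enzyme has rate V, the depleted sample gives Va. Supplying every required metal gives V(a + r). Therefore:

Fold rescue = (1 − d)/a.

Surviving activity caps this ratio: if a quarter stays active, perfect reloading gives only fourfold. If the chelator leaves nothing reloadable, the ratio is one, however essential zinc is.

The collagenase T peptidase domain can behave either way. It rebounds a few-fold from EDTA with zinc plus calcium, whereas neither metal nor the pair reverses overnight phenanthroline. Laboratories disagree, and many proteases tolerate phenanthroline, so she must test her own.

She should prepare EDTA, phenanthroline and mock samples, desalt them, and give each nothing, zinc, calcium or both. The doubly supplemented mock estimates V. She should adopt the chelator whose depleted sample returns closest to V.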